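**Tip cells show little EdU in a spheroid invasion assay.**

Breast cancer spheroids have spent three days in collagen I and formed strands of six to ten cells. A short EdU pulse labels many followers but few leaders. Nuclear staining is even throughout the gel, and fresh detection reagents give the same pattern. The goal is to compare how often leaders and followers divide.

The staining may be accurate. Cells can complete S phase as followers and then move toward the tip in G2, so the position with the least EdU may host the most divisions. A two-color FUCCI reporter can conceal this, since S and G2 share one color and G0 and G1 share the other.

1. Number cells from the tip. Score EdU for S, phospho-histone H3 for M, cytoplasmic cyclin B1 without phospho-histone H3 for G2, and Ki-67 for cycling cells.

2. Plot G2/S and M/Ki-67 by rank with the raw fractions. This is the key diagnostic. Fixed positions and uniform phase lengths give level ratios. A climb toward the tip suggests drift, even if quiescent leaders flatten the raw curves. Predict divisions per cell from the raw mitotic fraction.

3. Give EdU pulses ranging from 15 to 120 minutes and fix at once. Labeled G2 cells have just left S. Under drift, they resemble the S profile, while older, unlabeled G2 cells gather forward. Late S cells can contaminate the youngest group.

4. Film strands and count divisions per cell-hour by position, since prolonged mitosis also raises mitotic counts. Align about a hundred tracks backward from division and average signed velocity relative to the moving tip. Look for forward movement in G2 and almost none earlier. Single tracks are too noisy, and unsigned speeds barely differ between phases.

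5. Test whether the movement is sufficient. Model each phase fraction with ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit, where x is distance from the tip. Obtain diffusivity D and velocity V from tracks, adding negative velocity in G2. Set transitions from phase durations, let each mitosis yield two cells, fit cycle entry to the S profile, and compare predicted with observed mitoses.

Not every lab finds this pattern. Report excess leader divisions only if your live counts show them.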